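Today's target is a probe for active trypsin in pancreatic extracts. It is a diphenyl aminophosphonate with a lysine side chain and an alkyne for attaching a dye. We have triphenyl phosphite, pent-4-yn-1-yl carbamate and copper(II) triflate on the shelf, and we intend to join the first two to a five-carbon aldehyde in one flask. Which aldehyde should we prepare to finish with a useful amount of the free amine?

Most chemists put two Boc groups on 5-aminopentanal, since the mono-Boc compound cyclises, but this condenses in 5% yield or less. The Lewis acid may be removing one Boc. Prepare 5-azidopentanal instead, on a small scale behind a shield, and never distil it. Stir it with your carbamate, phosphite and catalytic copper triflate in dichloromethane for 16 hours at room temperature. Expect roughly 60–70%, although precedent is limited and other phosphites may need different conditions. Then uncover the amine with polymer-supported triphenylphosphine in THF and water.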